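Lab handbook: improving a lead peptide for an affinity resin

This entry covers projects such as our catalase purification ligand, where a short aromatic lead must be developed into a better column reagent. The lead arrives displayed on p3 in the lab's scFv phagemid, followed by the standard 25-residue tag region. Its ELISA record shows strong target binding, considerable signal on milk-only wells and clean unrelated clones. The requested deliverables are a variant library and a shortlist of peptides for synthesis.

Settle the display construct before ordering the library. Steps 1 to 3 matter most, because every later ranking inherits any background caused by the fusion.

1. Move the unchanged lead onto a three-alanine spacer. Delete the tag region and amber codon by inverse PCR, retaining the signal peptide and p3. An aromatic peptide paired with a long linker can adhere to blocked wells, and neither unrelated clones nor added decoys test that possibility.
2. Compare the original and shortened fusions. Apply dilution series with equal virion numbers to target and milk-only wells, include both peptide-free vectors, and detect with anti-phage antibody. This reveals what the linker region contributes.
3. Choose the backbone from the result. Use the short one if background drops and target binding survives. If background persists, examine binding to plastic or blocker before proceeding. Extend the spacer only if target binding disappears. Always make this check, since the evidence is sparse and the best spacer length is unknown.
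4. Hold essential residues fixed and randomize tolerant positions, so that diversity goes where it can help. Give all variants the same first residue, such as glycine if tolerated, to reduce bias from signal cleavage.
5. Perform two independent selections of one round each. Repeated amplification favors fast growers, while independent replicates expose chance hits.
6. Deep-sequence the input and both eluates. For each whole peptide, calculate enrichment as its eluate frequency divided by its input frequency. Raw abundance would reward variants that were simply common at the start.
7. Confirm reproducibly enriched variants individually by ELISA, because strong enrichment can accompany poor binding.
8. Synthesize the confirmed variants and earlier leads, then test their selectivity on the actual resin. Rankings can reverse between phage and column, so base the final choice on the column.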